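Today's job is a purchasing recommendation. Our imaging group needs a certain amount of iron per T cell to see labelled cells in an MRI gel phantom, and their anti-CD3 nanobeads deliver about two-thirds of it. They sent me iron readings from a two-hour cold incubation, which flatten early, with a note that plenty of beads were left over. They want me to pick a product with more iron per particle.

Before shopping, I need to know whether these cells were actually full. Leftover beads don't tell me that, because the ones able to bind well may be a small share that has already gone. A first plateau can sit at around half the attainable load, and doubling theirs would clear the target.

So I'll try feeding the cells fresh beads repeatedly. Per million cells in 100 µL of chilled PBS/BSA, I'll add 200,000 beads per cell, mix gently every 10 minutes for half an hour at 4°C, pellet (300 × g, 10 minutes), throw away the supernatant and start again. Separate samples will stop after each of rounds one to five, get two washes, and go for iron measurement. The level where iron stops increasing is what I'll compare with their requirement.

I can't promise a gain, since the supporting evidence is narrow. CD3-negative cells will show how much is mere sticking, and a single exposure of equal total dose and duration will show whether something simpler works. I'll recommend switching products if the final load still falls short.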